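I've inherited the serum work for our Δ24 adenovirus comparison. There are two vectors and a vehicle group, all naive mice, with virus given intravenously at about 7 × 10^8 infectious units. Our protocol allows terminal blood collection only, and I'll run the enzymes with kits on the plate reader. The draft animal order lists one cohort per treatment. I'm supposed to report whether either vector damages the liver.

One cohort buys me one moment, and I have two processes to catch. Capsid-associated Kupffer cell death comes early, and its accompanying enzyme rise fades. Damage tied to viral gene expression comes later and can be serious. Whichever moment I chose, I could wrongly report no harm.

So I need two cohorts per treatment, vehicle too, collected at about 12 hours and at 48–72 hours. Conveniently, the early livers can go straight to flow cytometry for Kupffer cell counts.

I'll order ALT, AST and LDH kits, as ALT might not separate the vectors. LDH is nonspecific, so I must avoid haemolysis. Each time gets its own one-way ANOVA with Dunnett's test against matching controls.

I also need particle doses, humane endpoints, cage observations at 10–30 minutes, and weights and signs until collection to check the chemistry against.

Could I drop the late cohort? No. Early-only injury is thinly documented in BALB/c mice, and other labs' experience is mixed. I'll first check our system against vehicle at 6, 12, 24, 48 and 72 hours.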